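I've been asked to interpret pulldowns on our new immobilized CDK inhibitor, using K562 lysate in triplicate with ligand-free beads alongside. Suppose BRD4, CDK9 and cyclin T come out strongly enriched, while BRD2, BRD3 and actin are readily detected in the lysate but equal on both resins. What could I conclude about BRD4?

Sticky resin would be the first objection, but enrichment over ligand-free beads answers it. I am, though, about to explain a hit by the company it keeps. That goes wrong when the ligand grips a pocket on the supposed passenger, and a real target gets written off. Various kinase-inhibitor beads, including VI16743, probably do this to bromodomains, collecting BRD2, BRD3 and BRD4 together. That pattern would earn the label "putative direct binder", even with CDK9 present.

Here, however, BRD2 and BRD3 would be available and left behind. They have similar bromodomains to BRD4 but lack its C-terminal motif for recruiting CDK9-cyclin T, so the selection follows the kinase connection. I would report BRD4 as probably captured indirectly through CDK9-cyclin T, and list it with the kinase partners as usual.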